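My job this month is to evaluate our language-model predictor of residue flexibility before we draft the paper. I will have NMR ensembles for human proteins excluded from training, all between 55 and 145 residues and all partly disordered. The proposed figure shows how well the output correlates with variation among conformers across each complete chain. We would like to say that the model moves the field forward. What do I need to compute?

The figure implicitly compares us with zero, and that is too easy. I could get a positive correlation by calling predicted coil most flexible, strand intermediate and helix least. For proteins of this kind, IUPred, DISOPRED3 and PROFbval have no significant edge over that shortcut. So the number I really need is our margin over it.

First I'll build the target. I'll take every run of 10 consecutive residues, superpose the conformers on that run alone and compute its RMSD. Each residue gets the mean of the runs it belongs to.

Next comes the competitor. I'll put the same sequences through PSIPRED and write 3 for coil, 2 for strand and 1 for helix.

Then each protein gets two Spearman coefficients against the target, ours and the shortcut's. I'll take the difference protein by protein, find the median, bootstrap over proteins for a confidence interval, and run a Wilcoxon signed-rank test. Those differences should be the main figure.

Can I then skip controlling for predicted disorder and distance to the termini? No, because the advice to use this baseline doesn't rest on a head-to-head comparison with those controls. I'll add partial rank correlations with both as covariates.

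I should also tell the group what a good score looks like. CABSflex gets a median of around 0.7 with the experimental structure in hand, so that is my upper reference. FRAGFOLD-IDP and DynaMine sit just below 0.5 and still beat the shortcut.

Whichever way the test falls, it won't tell me what signal our model uses. We could win just by separating tails from the remaining coil. I'll fix the wording now. With a clear margin, we say that we rank ensemble spread better than the baseline. Without one, we claim no advantage, and if the interval is wide I collect more proteins.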